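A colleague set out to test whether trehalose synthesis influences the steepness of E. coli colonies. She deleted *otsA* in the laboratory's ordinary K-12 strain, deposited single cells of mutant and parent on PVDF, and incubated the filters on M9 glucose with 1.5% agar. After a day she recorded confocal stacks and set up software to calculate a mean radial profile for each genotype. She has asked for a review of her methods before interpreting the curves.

Most people would begin by comparing those means, adding colonies if the error bars looked wide. Extra replicates, however, cannot make an asymmetric colony suitable for radial averaging. Her design relies on stiff agar to hold cells still, yet flagellated E. coli remain mobile on the overlying filter. Their movement distorts each colony differently, so similar means would be weak evidence that *otsA* has no effect.

I recommend rebuilding the comparison. She should remove *fliC*, which encodes flagellin, introduce the *otsA* deletion into that strain, and use ΔfliC alone as the comparator. There is no reason to chase the variability by deleting phase-variable *flu* or *fimA*, and doing so could introduce another shape change.

Because this advice rests on images from limited conditions, she should first view the old and new parents side by side at 24 hours. Once the new parent shows circular margins, direction-independent profiles and overlapping replicates, she can compare local steepness in age-matched colonies. Her conclusion will apply to cells without flagella and should be worded accordingly.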